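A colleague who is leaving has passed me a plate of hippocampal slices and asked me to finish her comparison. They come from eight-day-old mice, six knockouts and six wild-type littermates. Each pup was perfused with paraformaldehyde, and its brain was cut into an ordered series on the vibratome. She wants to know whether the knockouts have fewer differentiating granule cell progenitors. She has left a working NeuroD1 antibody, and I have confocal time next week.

The usual approach is to let NeuroD1 stand for differentiating progenitors, and its flaw appears when that reasoning is applied to RNA from cultured slices. Over two weeks in a dish, the total message may barely move although new granule cells dwindle to around a tenth. In that setting I would follow DCX and Hes5 from the day of cutting and verify them by labeling newborn cells.

These pups, however, were perfused before their brains were sliced. The tissue was never cultured, and I will be looking at individual cells as they were in the animal. NeuroD1 is a sound marker for that, so her plan stands.

1. I will have someone code the samples so that I do not know the genotypes.

2. I will take every sixth section through the dentate gyrus, choosing the first at random for each pup.

3. I will stain both genotypes together with her NeuroD1 protocol and a nuclear counterstain, including a section without primary antibody to show background.

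4. I will collect confocal stacks at systematically spaced sites with constant settings, and check that the antibody has penetrated the full counting depth.

5. I will outline the same dentate regions in every animal, including the hilus, where progenitors are still common at this age. Within them I will count positive nuclei using an optical disector.

6. I will estimate each pup's total by dividing its count by the product of the section, area and thickness sampling fractions.

7. I will compare genotypes with the animal as the unit, accounting for litter, and report the difference with a confidence interval.

If the knockouts have clearly fewer positive nuclei, I will tell her that they have fewer NeuroD1-positive differentiating cells at eight days. I can start staining on Monday.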